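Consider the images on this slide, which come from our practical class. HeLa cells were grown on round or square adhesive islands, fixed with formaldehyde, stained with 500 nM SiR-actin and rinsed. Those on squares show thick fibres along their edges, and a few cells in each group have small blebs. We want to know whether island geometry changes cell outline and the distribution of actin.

Pictures like these arise when fixative locks the cytoskeleton in place and a dye then marks the preserved filaments. Notice that order. Had living cells sat in SiR-actin for hours, its stabilising action could have created blebs or thickened fibres, and we would repeat the work with SiR-XActin. Here the dye arrived after all remodelling had stopped, so it built neither feature. It is a good choice, bright and resistant to rinsing. We simply trace the cells, measure circularity and edge intensity, and compare round islands with square ones.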